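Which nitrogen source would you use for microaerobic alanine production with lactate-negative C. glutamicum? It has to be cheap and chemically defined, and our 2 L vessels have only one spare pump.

I would use ammonia water on the spare pump as both base and nitrogen feed, with ammonium sulfate and a little urea in the starting medium. All are cheap and defined. Each ammonium ion incorporated into alanine releases a proton, so pH control replaces nitrogen roughly as it is consumed.

Start with CGXII containing 10 to 20 g/L ammonium sulfate, leaving out MOPS, and hold pH 7.0 with 10 to 12.5% ammonia, roughly 6 to 7 M. Making 50 g/L alanine takes 0.56 mol of nitrogen per litre, whereas 20 g/L ammonium sulfate supplies only 0.30 mol, some of which goes into biomass. Allow about 150 mL of base per litre of culture to cover alanine and acid byproducts. Dilute it in a fume hood, keep the bottle closed apart from a small vent, use ammonia-compatible tubing, and never autoclave it.

Keep CGXII's 5 g/L urea, filter-sterilised, because lactate-negative strains can grow poorly without it at low oxygen. It may help by supplying carbon dioxide, or nitrogen when low acid production draws little ammonia. The benefit for alanine is uncertain, so compare growth and titre with and without it.

Measure ammonium once or twice a day and aim to stay above about 50 mM, particularly if you use alanine dehydrogenase, which has a fairly low affinity for it. If it falls, inject a bolus of sterile ammonium sulfate. If it climbs because succinate and acetate are driving base demand, start the next run with less. Glucose can also go in by hand as a 500 g/L stock, so it needs no pump.

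If the vessel already has its own base pump, put the ammonia there and use the spare for glucose. If you cannot handle ammonia safely, use 4 to 5 M KOH and add ammonium sulfate in portions, accepting more salt. Urea hydrolysis can push the pH up early on, so without an acid pump, keep a syringe of sterile dilute sulfuric acid ready. Ammonium bicarbonate makes more sense for succinate, since the extra carbon dioxide favours that route.

Stand the ammonia bottle on a balance, because its weight loss gives you a running record of nitrogen added and quickly reveals a stalled culture.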